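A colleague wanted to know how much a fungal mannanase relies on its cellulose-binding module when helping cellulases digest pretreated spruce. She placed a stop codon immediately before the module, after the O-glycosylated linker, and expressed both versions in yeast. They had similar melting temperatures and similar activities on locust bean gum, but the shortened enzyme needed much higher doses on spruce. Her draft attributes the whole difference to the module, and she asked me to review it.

That attribution could overstate the module's benefit severalfold. The shortened enzyme still carries a glycosylated linker, which can itself be a handicap on biomass even when stability and gum activity look normal. Evidence for this is mixed, and some linkers help, so my review asked her to check it directly.

She should express the catalytic domain alone in the same yeast. It should end a few residues after its final helix and before the Ser/Thr-rich region, because a closer cut may destabilize it. After checking its melting temperature, she should assay all three proteins well below the lowest one's melting point.

Each should be titrated into fixed cellulases on spruce across at least a hundredfold molar range. From those curves she can read the dose D needed for equal glucose at one time, repeating at several yields with uncertainties.

D(domain)/D(full-length) gives the net benefit of module plus linker, while D(domain plus linker)/D(domain) gives the leftover linker's effect. If the second clearly exceeds one, her draft should headline the first and present both.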